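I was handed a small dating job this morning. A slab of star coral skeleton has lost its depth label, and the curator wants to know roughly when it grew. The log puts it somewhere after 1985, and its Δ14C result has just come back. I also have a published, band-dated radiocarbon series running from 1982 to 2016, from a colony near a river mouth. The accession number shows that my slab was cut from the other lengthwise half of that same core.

These numbers arise as a coral builds skeleton from the carbon available where it grows, with each band preserving that year's level. Over this interval the level falls, so a value points to a date.

When would that reading mislead me? If I were dating fish otolith cores, this colony might lie above what the fish recorded, river or no river. Matching them would give late birth years and low ages, and I would need known-age otolith material to measure the difference.

But my slab and the series are two halves of one core. Whatever the river did to one, it did to the other. There is no second recorder to be offset, so I can use the series directly.

I'll fit Δ14C = intercept + slope × year and calculate the slab's year as (its value − intercept)/slope. For uncertainty, I'll find where that value crosses the 95% prediction limits, since seasonal wiggles and measurement error still apply. Then I'll send the curator that date and range without adjustment.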